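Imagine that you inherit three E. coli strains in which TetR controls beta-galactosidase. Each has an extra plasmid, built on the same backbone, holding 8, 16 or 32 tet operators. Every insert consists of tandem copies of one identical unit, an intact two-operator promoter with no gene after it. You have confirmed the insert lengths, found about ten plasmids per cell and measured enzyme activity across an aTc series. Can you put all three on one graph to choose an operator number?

Before we draw that graph, ask whether an operator means the same thing in every strain. Counting goes wrong when some operators lie inside promoters and others stand bare between spacers. The bare ones take up TetR more effectively, so equal numbers can produce different curves.

Now look at what you inherited. All three inserts repeat the same promoter unit. Context and spacing are constant, and only the number changes. So yes, put them on one graph, with no adjustment for architecture.

Multiply operators per plasmid by ten, and you have roughly 80, 160 and 320 sites per cell. Run the empty backbone to supply your zero. Fit each titration to a Hill curve with a baseline, and plot the midpoint, uninduced activity and fold induction against those counts. If a curve is almost flat, leave out its midpoint.

As sites increase, you should expect the midpoint to fall, leak to rise and fold induction to shrink. Pick the shortest insert that gives you the sensitivity you need with a background you can tolerate.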